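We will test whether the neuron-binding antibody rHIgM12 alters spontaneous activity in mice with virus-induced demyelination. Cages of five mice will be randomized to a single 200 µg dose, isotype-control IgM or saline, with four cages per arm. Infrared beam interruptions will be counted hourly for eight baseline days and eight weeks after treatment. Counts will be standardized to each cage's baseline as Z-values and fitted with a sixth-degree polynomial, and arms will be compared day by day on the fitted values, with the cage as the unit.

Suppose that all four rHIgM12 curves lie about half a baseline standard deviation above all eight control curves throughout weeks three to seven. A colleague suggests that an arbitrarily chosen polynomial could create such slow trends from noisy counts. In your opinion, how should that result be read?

A sixth-degree polynomial can turn noise into smooth waves, and it is least reliable near the ends of a record. The question is whether it could produce this particular pattern.

The same fit is applied to every cage without regard to treatment, so spurious waves should fall on treated and control cages alike. To explain the result, they would have to lift exactly the four randomized rHIgM12 cages above all eight others. With no treatment effect, the chance that those four rank highest on a given summary is 1 in 495, or about twice that allowing for either direction. Choosing the window afterwards would weaken that figure somewhat, but five weeks covers most of the follow-up. Noise in each cage's baseline mean and standard deviation is covered by the same randomization argument.

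The separation also lies mainly in the interior of the record, where the fit is best constrained. Least-squares smoothing approximately preserves the average level over such a long stretch, so a sustained offset must be present in the standardized counts themselves. The polynomial could blur the exact onset and end, and neighbouring fitted days are not independent confirmations, but neither point affects the overall difference.

The result should be read as good evidence that rHIgM12 produced a sustained increase in spontaneous activity, of about half a baseline standard deviation, relative to both isotype IgM and saline.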